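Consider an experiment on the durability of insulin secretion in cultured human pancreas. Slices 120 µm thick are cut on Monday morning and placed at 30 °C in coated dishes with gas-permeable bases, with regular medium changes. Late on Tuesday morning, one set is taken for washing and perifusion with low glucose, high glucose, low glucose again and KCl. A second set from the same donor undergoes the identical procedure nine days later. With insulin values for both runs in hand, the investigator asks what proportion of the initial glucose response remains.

A hasty analysis would dismiss the first run as artificially low and so discard a sound reference. That concern applies when slices are tested on the day they are cut, and probably on the day a shipment arrives, because handling temporarily weakens the glucose response and a few hours of washing do not seem to reverse this. These slices, however, were cut on Monday and spent about 24 hours in well-oxygenated culture before testing. Tuesday's run is an appropriate baseline, and the ordinary calculation applies.

For each run, average the insulin in the initial low-glucose fractions and divide every fraction by that average to obtain the stimulation index. Find the area under this curve over the same high-glucose window in both runs. The percentage retained is 100 times the later area divided by Tuesday's area.

As always, confirm that basal secretion is steady and that KCl produces a clear response. Look at absolute insulin as well, since increased basal leakage lowers the index. Then report the percentage without adjustment, as a result for this donor.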